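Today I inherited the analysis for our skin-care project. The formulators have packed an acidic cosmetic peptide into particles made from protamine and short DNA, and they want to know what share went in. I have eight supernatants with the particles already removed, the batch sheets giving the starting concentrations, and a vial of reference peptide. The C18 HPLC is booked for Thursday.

Most people would calibrate with peptide in water. But without protamine, some peptide can lag into the next injection, even after a stronger gradient. My supernatants contain leftover protamine, so the standards could lose more, making loading look low. I'll add 75 µg/mL protamine to standards and supernatants alike, diluting them equally, and check for clear solutions and resolved peaks. That level has little evidence behind it, so I'll follow my top spiked standard with a protamine-only blank. If peptide appears, or extra protamine still increases peak area, I'll spike higher.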